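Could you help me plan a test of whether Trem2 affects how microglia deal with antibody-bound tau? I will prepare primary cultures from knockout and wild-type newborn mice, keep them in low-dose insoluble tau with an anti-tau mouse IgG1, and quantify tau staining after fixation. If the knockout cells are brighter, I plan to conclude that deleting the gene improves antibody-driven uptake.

Brighter knockouts could instead have a weaker antibody response. In ordinary neonatal mouse microglia under these conditions, active IgG1 decreases tau staining, and with one antibody, preventing Fcγ receptor engagement is known to lift it above control.

Your knockout may behave differently, so test complexes with and without anti-CD16/CD32 in both genotypes. Wherever blockade increases staining, extra brightness cannot be credited as greater receptor-dependent activity. Give every preparation its own tau-plus-isotype wells and calculate the fractional drop from them. Judge the gene's effect by comparing that net lowering between genotypes.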